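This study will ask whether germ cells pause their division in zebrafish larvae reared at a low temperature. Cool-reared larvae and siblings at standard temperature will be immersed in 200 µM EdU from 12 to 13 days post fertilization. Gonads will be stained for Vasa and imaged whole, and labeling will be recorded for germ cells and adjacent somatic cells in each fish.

Somatic labeling will not validate a germ cell negative, because immersion can miss multiplying germ cells while labeling their neighbors. Since laboratories differ in this result, we will first test our protocol on standard-reared larvae at an age when germ cell counts are rising. If germ cells label reliably, without loss of numbers or phospho-histone H3 signal, we will retain EdU. If only the soma labels, we will compare unexposed, age-matched groups by phospho-histone H3 in Vasa-positive cells and by serial counts. We will report a pause only if these independent measures support it.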